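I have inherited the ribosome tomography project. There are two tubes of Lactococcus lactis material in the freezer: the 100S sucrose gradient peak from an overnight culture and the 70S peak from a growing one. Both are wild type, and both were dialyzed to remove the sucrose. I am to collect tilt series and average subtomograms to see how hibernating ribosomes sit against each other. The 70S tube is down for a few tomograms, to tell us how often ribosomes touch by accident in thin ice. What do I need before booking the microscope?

The job given to that 70S tube worries me most. Lactococcus has long-form hibernation promoting factor (HPF), which is itself a dimer. A ribosome carrying it sediments at 70S with a binding domain to spare, and can probably catch a vacant ribosome later. The tube could now be rich in true 100S particles. If I called those accidents, I would be subtracting the very thing I want to see. Tilting the stage changes none of this.

First, I will screen both dialyzed samples, allowing enough time to collect fully on each.

Second, I will request ribosomes from a strain lacking HPF or its C-terminal dimerization domain. At matched concentration, those can give me the accidental contact rate.

Third, I will mark dimers (D) and monomers (M) by hand in a few tomograms per sample. The share of ribosomes in dimers is 2D/(2D+M), which describes my grids and may not describe the cells.

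Fourth, I will check automated picks against those marks. A dimer has little mass at its middle, so picks can land off center, and classification may leave monomers in. If so, I will pick manually.

Fifth, I will require a recurring 30S–30S contact before accepting pairs, while allowing the partners to rotate by tens of degrees.

Sixth, I will classify dimers from both tubes together, with source labels, and pool them if the sources mix across classes.

Seventh, I will refine with a soft mask on one ribosome or subunit, since flexing will blur the whole pair.

The mechanism is inferred, and the evidence covers only one species and protocol, so I should check our material. I can rerun the dialyzed 70S sample on a gradient and blot it for HPF. A new 100S peak would tell me that the pairs exist before freezing.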